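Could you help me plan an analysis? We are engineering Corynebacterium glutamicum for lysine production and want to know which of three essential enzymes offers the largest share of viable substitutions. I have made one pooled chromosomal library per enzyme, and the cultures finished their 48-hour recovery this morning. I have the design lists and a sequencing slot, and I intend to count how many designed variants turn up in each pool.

Grow the pools further before counting. Defective variants can survive recovery and fade at different speeds in different genes, so today's counts could exaggerate viability unevenly.

Passage all three in exponential growth for about 15 additional generations, summing log2(final OD/starting OD). Sequence now and every five generations at similar depth per variant, and plot the fraction of variants below ten reads. At a common point where every curve has flattened, divide surviving substitutions by designed substitutions. Fifteen is based on limited E. coli evidence, so keep going if any curve still rises.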